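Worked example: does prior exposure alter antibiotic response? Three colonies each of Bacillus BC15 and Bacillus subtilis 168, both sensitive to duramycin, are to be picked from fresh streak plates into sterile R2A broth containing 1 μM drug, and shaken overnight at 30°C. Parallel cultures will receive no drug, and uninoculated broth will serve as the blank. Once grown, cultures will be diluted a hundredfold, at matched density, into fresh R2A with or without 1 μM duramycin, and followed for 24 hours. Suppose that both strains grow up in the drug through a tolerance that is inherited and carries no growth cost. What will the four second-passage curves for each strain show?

Inherited tolerance persists when cells divide, so dilution into fresh broth will not remove it. Having no cost, it also leaves drug-free growth unchanged. Carryover is at most 0.01 μM, just 1% of the challenge dose, and reaches only cells that are already tolerant. Matching densities removes any head start. Previously unexposed cultures remain mostly sensitive and must repeat the process that allowed outgrowth in the first passage.

For each strain, three curves should therefore roughly overlap, showing prompt, normal growth: unexposed cells without drug, pre-exposed cells without drug, and pre-exposed cells with drug. The fourth, from cells meeting duramycin for the first time, will rise only after a longer lag.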